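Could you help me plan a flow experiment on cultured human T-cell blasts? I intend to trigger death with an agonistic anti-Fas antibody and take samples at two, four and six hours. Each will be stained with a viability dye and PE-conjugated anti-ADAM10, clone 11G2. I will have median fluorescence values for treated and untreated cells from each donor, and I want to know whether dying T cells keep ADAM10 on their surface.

The usual analysis gates on dye-negative cells and reads 11G2 brightness as the amount of ADAM10. However, early apoptotic cells pass that gate, and this antibody cannot tell a hidden epitope from a missing protein. In CEM leukemia cells, staurosporine-induced apoptosis nearly abolishes 11G2 staining even as ADAM10-dependent CD43 shedding rises. Your cells and trigger differ, so begin by seeing whether your staining falls too.

Add annexin V and a live-cell probe for active caspase-3, and use cells negative for both as your healthy reference. Among cells that exclude viability dye, compare 11G2 staining in the annexin V-positive and annexin V-negative populations. If it holds, run your time course with 11G2.

If it falls, divide each sample into parallel aliquots. Stain one with 11G2, which binds the disintegrin domain, and the other with a knockout-validated antibody against an extracellular epitope outside that domain. Stain the cells intact, before any fixation or permeabilization, and include background controls for both populations. Then calculate this ratio for each antibody:

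(apoptotic signal − apoptotic background) / (live signal − live background)

No antibody is an established substitute on apoptotic cells, so let the two ratios direct you. A fall with 11G2 alone supports masking. In that case, report loss of 11G2 staining and try the second antibody for your time course.

A fall with both suggests real loss, although both epitopes could be hidden. To confirm it, try sorting intact cells by annexin V and surface-biotinylating equal numbers on ice. Capture the labeled proteins with streptavidin and immunoblot for mature ADAM10. If the band holds in the apoptotic fraction, report reduced staining with the protein still present. If it weakens, report that the dying T cells have lost surface ADAM10.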